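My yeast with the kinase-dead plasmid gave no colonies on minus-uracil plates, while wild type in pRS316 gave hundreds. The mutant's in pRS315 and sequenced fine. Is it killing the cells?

Almost certainly not. pRS315 carries LEU2, whereas pRS316 carries URA3, so cells that took up your mutant plasmid still can't grow without uracil. Repeat the transformation and plate on minus-leucine medium, after checking that your strain is a leu2 mutant, as BY4741 and W303 are. Include empty pRS315 and a no-DNA control, and expect colonies in two to three days at 30 °C.

For the real comparison, put both alleles in the same backbone, because marker and medium can affect growth. The two vectors share a polylinker, so moving the insert is usually easy, provided your enzymes don't also cut in the insert or marker. If you plan a plasmid shuffle, keep wild type in pRS316 as the covering plasmid and compare wild type, mutant and empty vector in pRS315 on 5-FOA.

Toxicity only becomes worth testing if empty pRS315 gives plenty of colonies on minus-leucine plates and an equal amount of a good mutant prep gives none. In that case, put the mutant under the GAL1 promoter, recover transformants on glucose, and spot dilutions on glucose and galactose.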